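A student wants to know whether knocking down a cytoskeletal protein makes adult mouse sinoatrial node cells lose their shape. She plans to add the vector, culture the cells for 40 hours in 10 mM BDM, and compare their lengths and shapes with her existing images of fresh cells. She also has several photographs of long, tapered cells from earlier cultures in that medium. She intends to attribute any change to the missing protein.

**1. Would shorter, rounder cells show that the protein maintains shape?**

They would not. In BDM, the population is expected to shorten and round by 40 hours anyway, as it does without a contraction inhibitor. Her photographs may show the few cells that escape this. She could mistake ordinary deterioration for a knockdown effect.

**2. How should she culture the cells instead?**

She should compare knockdown and control vectors at 40 hours, both in 20 µM (S)-nitro-blebbistatin, which keeps length and spindle fraction near their starting values. Ordinary blebbistatin at about 6.5 µM keeps length but allows some spindle loss. Her conclusion will apply to cells with contraction suppressed.

**3. How can she verify that her baseline is stable?**

Because experience is mixed across laboratories, she should first split about three isolations among the supplements and plain medium. In random, wide fields at 0 and 40 hours, she should measure midline length and 100 × elongated cells / all cells, including rounded cells throughout. Counting cells per field will expose detachment.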